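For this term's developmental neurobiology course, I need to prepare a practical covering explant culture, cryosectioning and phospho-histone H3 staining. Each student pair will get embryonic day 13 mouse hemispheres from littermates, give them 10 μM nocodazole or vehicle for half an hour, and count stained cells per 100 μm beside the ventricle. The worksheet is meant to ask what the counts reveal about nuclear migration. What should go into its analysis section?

Students should expect density to drop by roughly a quarter, and they will want to blame migration. Yet in slices of this age, the same dose lengthens the apical surface about 1.2–1.3-fold, enough for a 20% drop with no change in mitotic number.

Someone will ask why their density falls. I'll say that much of it is likely due to progenitors shortening and widening without microtubules, which spaces mitoses out, although it could mainly reflect fewer nuclei arriving. They need to measure length whichever is true.

Labs get differing results, so each pair will check its own hemispheres. They will trace the apical surface between shared landmarks in the matched sections they count, then divide drug length by vehicle length. If it has lengthened, multiplying the drug density by this number is a usable correction. I'll explain that it misses spreading perpendicular to the section, so a small leftover gap doesn't demonstrate impaired migration.

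On the worksheet, the tracing exercise goes ahead of the migration question.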